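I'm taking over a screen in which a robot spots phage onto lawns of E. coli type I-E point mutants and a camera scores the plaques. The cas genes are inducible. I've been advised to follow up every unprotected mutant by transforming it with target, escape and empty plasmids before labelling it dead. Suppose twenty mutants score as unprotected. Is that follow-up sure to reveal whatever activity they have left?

No, it isn't sure to, but a target-specific drop does demonstrate interference. The camera still reads plaques, and a weakened type I-E variant can give no plaque protection while cutting target-plasmid transformation about tenfold. That is established for Cas6e loss with induced genes and M13, so my point mutants are unresolved until tested.

Why plaques miss it is unsettled. Repeated infection cycles could mask weak interference, or phage could outrun scarce loaded Cascade in the first cell, in which case the advantage of transformation could depend on my phage and plasmid.

I'll use empty vector, a protospacer-plus-PAM target and a single-mutation escape version, all compatible with any guide plasmid. Processing mutants get terminator-ended guides. I'll induce before making cells competent, electroporate 10 ng of each separately, and compare colonies per microgram within strains over three repeats. I expect the parent to drop roughly 100-fold and escape to match empty.

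I'll run all twenty beside the parent, recording target-only drops as residual interference and no drop as undetectable under these conditions.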